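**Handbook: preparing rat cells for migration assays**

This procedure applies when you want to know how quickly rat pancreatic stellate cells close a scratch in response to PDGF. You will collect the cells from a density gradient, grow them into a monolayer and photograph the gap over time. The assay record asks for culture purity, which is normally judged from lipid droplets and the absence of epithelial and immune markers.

1. **Enter purity as unknown.** Day 5 gradient cultures from young female C57BL/6J mice contain mesothelial cells, which EPCAM and CD45 checks miss. Whether rat cultures do is unsettled.
2. **Seed a chamber slide alongside the assay plate, and fix it on scratch day.** This captures both cells carried over and their descendants. Use 4% paraformaldehyde for 15 minutes, then 0.4% Triton X-100 for 5 minutes.
3. **Stain for mesothelium directly.** This is the essential addition. Apply rat-reactive antibodies to GPM6A and a fibroblast marker suited to rat overnight at 4°C, then secondaries for 2 hours at room temperature.
4. **Include rat mesothelium as a positive control.** It should stain clearly, which makes a blank culture interpretable.
5. **Check any sorted cells with the same stain.** SCA1 selection works against mesothelium in mice, but you cannot assume that the mouse panel transfers.
6. **Count both populations against all nuclei.** Enter the percentages in the assay record, and report scratch closure in any GPM6A-positive culture as migration of a mixed population.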